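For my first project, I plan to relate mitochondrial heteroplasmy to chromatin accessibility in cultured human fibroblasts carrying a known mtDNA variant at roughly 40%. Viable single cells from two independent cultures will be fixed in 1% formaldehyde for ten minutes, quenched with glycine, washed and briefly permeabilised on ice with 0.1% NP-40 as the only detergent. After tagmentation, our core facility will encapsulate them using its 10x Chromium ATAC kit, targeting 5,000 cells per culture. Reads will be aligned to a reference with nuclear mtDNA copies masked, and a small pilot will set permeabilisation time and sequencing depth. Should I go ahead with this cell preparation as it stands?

We need each droplet to receive accessible chromatin together with that same cell's mitochondrial DNA, so let's follow both through the preparation. Standard ATAC nuclear isolation deliberately removes mitochondria, helped by a detergent mixture containing Tween-20 and digitonin. Here we keep whole cells and omit both. NP-40 also disrupts mitochondrial membranes, which lets Tn5 in but could let mtDNA escape and mix between cells, pulling every estimate towards 40%. Because we fix first, the mtDNA stays largely anchored in its own cell.

Formaldehyde also crosslinks chromatin, so we might worry about poor tagmentation or DNA recovery. At 1% for ten minutes, however, fixation is mild enough to preserve accessibility patterns and works with the Chromium ATAC chemistry, at a modest cost in library complexity. Glycine and washing remove the free fixative before it can damage Tn5, and the glycine leaves with the wash. Starting from viable cells limits free DNA from dead ones.

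Retained mtDNA will take a substantial share of the reads, leaving fewer for nuclear peaks. We also need enough coverage at the variant: at 40% heteroplasmy, 25 independent molecules give a standard error of about ten percentage points, and 100 give about five. Both depend on permeabilisation and sequencing depth, which are exactly what the pilot will set.

Finally, masking stops true mitochondrial reads from being lost to their nuclear copies, but it also sends reads from those copies to the mitochondrial reference. With hundreds to thousands of accessible mitochondrial genomes per fibroblast against a few chromatin-packed nuclear copies, that contribution is negligible for a known variant at this frequency.

The risks of losing or mixing mtDNA are already well controlled, and the pilot covers the remaining tuning. We should go ahead with the preparation as it stands.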